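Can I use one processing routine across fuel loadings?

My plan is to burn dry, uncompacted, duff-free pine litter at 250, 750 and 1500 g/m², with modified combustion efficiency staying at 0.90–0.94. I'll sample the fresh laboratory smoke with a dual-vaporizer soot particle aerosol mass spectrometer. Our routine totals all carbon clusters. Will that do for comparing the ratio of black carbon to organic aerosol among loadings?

Yes, it will. Totaling every cluster causes trouble when duff or damp, compacted litter smolders at an efficiency just below 0.80. Ions from C₅⁺ upward then dominate the apparent black carbon and push the ratio past thermal-optical values, so you would stop at C₄⁺. Your loose litter will burn at 0.90–0.94, where the complete sum agrees with thermal-optical analysis. Changing the loading gives you no reason to drop clusters while the burns stay in that range. Use your existing routine for all three loadings and compare the ratios directly.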